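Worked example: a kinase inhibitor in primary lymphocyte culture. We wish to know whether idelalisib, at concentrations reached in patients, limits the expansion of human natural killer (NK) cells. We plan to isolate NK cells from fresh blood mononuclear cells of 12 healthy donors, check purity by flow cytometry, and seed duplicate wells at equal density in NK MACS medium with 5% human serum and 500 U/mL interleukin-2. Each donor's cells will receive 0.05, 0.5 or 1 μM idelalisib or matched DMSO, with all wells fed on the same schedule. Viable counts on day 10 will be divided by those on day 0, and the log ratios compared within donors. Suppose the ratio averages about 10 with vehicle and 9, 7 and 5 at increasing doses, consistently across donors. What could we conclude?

Each donor serves as their own control, with the same starting density, solvent and feeding, so a consistent difference between wells can be assigned to the drug. Dividing each treated ratio by the vehicle ratio gives 0.9, 0.7 and 0.5. At the top dose, the population completes about 2.3 net doublings, compared with 3.3 in vehicle.

A viable count reflects both division and death, so could some of this shortfall be killing? It could, and that would matter if we were claiming that idelalisib slows the cell cycle. Our question, however, is whether it limits expansion, the net gain in living cells. Fewer divisions and poorer survival both limit that gain, and the count measures their combined effect directly.

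We can conclude that idelalisib, at these clinically relevant concentrations, limits the interleukin-2-driven expansion of human NK cells in culture in a dose-dependent manner. The cells still expand, but the day 10 yield is lower by about 10% at 0.05 μM, 30% at 0.5 μM and 50% at 1 μM.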